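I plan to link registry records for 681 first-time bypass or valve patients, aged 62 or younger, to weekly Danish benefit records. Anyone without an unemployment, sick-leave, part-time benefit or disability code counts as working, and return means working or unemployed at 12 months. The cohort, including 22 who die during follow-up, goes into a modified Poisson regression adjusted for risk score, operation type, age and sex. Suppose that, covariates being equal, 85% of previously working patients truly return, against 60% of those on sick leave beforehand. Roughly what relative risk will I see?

Your assumed rates give a true relative risk of 0.85/0.60 = 1.42, and modified Poisson regression estimates that ratio directly, even with such a common outcome. What could move it is the rule that anyone without a listed code is working.

People who die stop drawing benefits, so your 22 deaths would be scored as returns. They make up only 3.2% of the cohort, however. Spread evenly, they would raise the observed rates to about 88% and 63%, giving 1.40. Mortality is probably higher among those already on sick leave. As a rough illustration, if that group were a third of the cohort and had twice the mortality, you would see about 87.4% against 64.8%, or 1.35. Reaching 1.2 would require nearly all the deaths to fall in a sick-leave group of about 200, which is unlikely.

The same rule could count people who take voluntary early retirement, emigrate or live on a partner's income as working. Early retirement is the most relevant, although only your oldest patients would be eligible. If these routes added roughly another three percentage points to each group, the ratio would fall by only about 0.02. Erasing the association would require most of the non-returners in the sick-leave group to be misclassified, which is implausible when many will remain on sickness or disability benefits.

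You should therefore see a relative risk of about 1.4 for previously working versus sick-listed patients, probably slightly below the true 1.42, or about 0.7 with the comparison reversed. I would still code deaths as non-returns and pick up early-retirement and emigration codes, because that makes the absolute return rates more accurate, but it should not change your conclusion.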